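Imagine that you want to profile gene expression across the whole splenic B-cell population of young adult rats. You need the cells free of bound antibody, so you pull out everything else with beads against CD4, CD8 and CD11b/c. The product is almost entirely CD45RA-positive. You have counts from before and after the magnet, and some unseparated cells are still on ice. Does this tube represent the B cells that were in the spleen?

Most of us would check purity and start extracting RNA. But purity cannot tell you which B cells are missing. In rats, unlike mice, most marginal zone B cells carry CD4, nearly half at about T-cell brightness. Expect your beads to take roughly half or more of them, leaving the dimmer ones along with the follicular cells.

That loss is predicted from staining, so measure it yourself. Stain the input and the product, and gate marginal zone cells as CD45RA-positive and HIS57-bright. Gate follicular cells separately. For each subset, divide the absolute number recovered by the number you started with. A much lower marginal zone recovery means selective loss.

The change that matters most is to take anti-CD4 out of the cocktail, and out of any dump channel. Remove T cells through CD3 or TCRαβ, and keep CD11b/c for myeloid cells. Before repeating the separation, try each antibody on those unseparated splenocytes, and drop any that stains a B-cell subset you want.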